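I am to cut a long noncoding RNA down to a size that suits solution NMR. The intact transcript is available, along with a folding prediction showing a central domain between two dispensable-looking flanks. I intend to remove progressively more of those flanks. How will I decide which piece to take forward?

I need each piece's imino spectrum, which reflects base pairing, overlaid on the intact RNA's under identical conditions. Domain peaks must survive, with none added. One failure shouldn't end my search: mouse AS-Uchl1 inverted SINE B2 RNA, without magnesium, loses native core pairing when 30 nucleotides go from each end and regains it with more 3′ trimming. My RNA may differ, but if it does likewise, stopping early would hide a smaller construct. I'll vary each end separately past any failure and take a small piece whose NOESY, linking neighbouring pairs, matches the parent's.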